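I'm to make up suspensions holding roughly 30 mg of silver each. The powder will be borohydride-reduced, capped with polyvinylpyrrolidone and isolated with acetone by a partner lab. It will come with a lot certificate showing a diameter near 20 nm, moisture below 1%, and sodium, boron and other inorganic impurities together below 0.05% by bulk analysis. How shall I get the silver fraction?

I would normally burn off the polymer and weigh what's left. That treats a collective mass as a single substance, so it reads high if anything else stays behind. This synthesis offers a candidate, because borohydride yields sodium borate, which acetone can precipitate and heating won't remove. With much of that present, the residue would overstate silver and my suspensions would be weak.

But the salt has to be in the powder to matter, and the certificate covers the bulk of this very lot. So little sodium and boron could account for only a small fraction of a percent as borate. Ordinary thermogravimetry will do. I'll heat about 10 mg in air to constant mass, take the residue fraction as silver, and divide 30 mg by it.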